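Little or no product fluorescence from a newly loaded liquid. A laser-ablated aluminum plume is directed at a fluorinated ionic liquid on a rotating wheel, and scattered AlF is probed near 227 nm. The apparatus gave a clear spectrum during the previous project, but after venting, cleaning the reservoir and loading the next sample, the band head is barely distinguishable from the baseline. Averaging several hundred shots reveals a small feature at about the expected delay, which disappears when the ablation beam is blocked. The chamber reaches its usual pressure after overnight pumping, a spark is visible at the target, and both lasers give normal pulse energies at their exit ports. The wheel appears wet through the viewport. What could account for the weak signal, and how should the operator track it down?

Since the trouble followed cleaning and reloading, my best bets are a contaminated surface or a sample that simply gives less AlF. Traces of silicone grease or detergent can cover the fluorinated groups without affecting the pressure. Check the anion too: triflate gives roughly a tenth of the bistriflimide signal despite similar CF3 groups, probably because of competing chemistry. For triflate, try higher ablation fluence and longer averaging first.

Before venting, check the probe wavelength, energy after the chamber and detector settings. Then probe the incident Al, if you can.

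- If Al is weak, move to fresh target and check the focus and ablation window, because a spark doesn't guarantee a good plume.
- If Al is normal, reload the previous liquid using the same cleaning procedure. A strong signal implicates the new sample. If an independent, NMR-checked batch is equally weak, the low yield is probably real.
- If both liquids are weak, check wheel position and probe alignment, then rinse the wheel and reservoir with clean solvent, dry them and reload using grease-free glassware.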